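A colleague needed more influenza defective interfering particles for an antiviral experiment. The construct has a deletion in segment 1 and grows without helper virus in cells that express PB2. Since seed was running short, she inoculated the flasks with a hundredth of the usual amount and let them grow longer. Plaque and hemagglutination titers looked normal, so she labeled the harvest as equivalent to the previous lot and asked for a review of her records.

The records do not establish equivalence. The cells provide PB2, so particles can grow, form plaques and agglutinate without the deleted segment. With so little seed, such particles probably multiply unaided, whereas co-infection would have restored the segment. Her harvest could be over tenfold weaker at suppressing virus. She should run junction-spanning RT-qPCR on both lots, dividing defective-segment copies by the mean of segments 5 and 8. She should then compare interference in ordinary cells at a challenge multiplicity of 0.01, and let that result decide whether the lots are interchangeable.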